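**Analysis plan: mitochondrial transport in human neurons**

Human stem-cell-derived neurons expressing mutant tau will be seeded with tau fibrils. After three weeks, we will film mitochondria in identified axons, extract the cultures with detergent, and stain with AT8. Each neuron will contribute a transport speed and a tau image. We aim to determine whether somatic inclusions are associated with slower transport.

The natural first comparison is between stained cells and unstained neighbours. However, extraction conceals neighbours' diffuse AT8 in seeded P301S transgenic mouse cultures. Its harmfulness is unresolved and laboratories' findings differ, so we will check our human neurons, seeded and unseeded, with and without extraction.

We will classify by unextracted AT8 only if seeding raises it in neighbours beyond replicate variation. Otherwise, we will score inclusions alone with MC1. In both cases, unseeded mutant-tau cultures will provide the transport reference unless neighbours match them in staining and speed.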